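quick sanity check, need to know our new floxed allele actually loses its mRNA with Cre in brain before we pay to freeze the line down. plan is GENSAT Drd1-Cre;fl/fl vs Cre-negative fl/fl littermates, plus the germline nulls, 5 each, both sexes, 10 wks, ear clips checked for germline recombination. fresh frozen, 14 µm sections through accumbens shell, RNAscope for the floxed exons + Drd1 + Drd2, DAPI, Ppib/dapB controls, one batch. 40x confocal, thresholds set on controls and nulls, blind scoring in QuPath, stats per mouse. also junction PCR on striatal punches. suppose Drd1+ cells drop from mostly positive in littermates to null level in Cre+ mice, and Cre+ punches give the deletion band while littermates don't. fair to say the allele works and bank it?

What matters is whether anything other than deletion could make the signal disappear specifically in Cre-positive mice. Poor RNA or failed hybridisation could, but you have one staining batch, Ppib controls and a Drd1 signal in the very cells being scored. Inherited deletion is covered by the ear clips, and the junction band shows that the expected excision has occurred.

Does the conclusion need the driver to be confined to D1 cells? Even brief Cre expression earlier in life deletes permanently, so Drd2 cells might lose the message too. That causes trouble when they serve as the intact reference, or when a phenotype is credited to D1 neurons alone. What settles it here is that your reference animals are Cre-negative fl/fl littermates. However widely the driver acts, it cannot touch their signal, and the germline nulls fix the other end of the scale. A fall from one level to the other shows Cre-dependent loss whatever happens in neighbouring cells.

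Run it as planned. With null-level signal in Drd1-positive cells and the Cre-dependent deletion band, you can say that the allele loses its floxed-exon mRNA in brain and bank the line.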